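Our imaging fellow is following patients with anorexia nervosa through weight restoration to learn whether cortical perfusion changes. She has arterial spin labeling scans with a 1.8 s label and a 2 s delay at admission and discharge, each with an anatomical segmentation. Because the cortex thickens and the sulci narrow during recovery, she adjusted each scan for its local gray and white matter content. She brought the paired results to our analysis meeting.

Add cerebrospinal fluid as a third regressor before comparing visits. Sulcal fluid receives labeled water and holds the label long enough to matter at this delay. Adjusting for gray and white matter alone pushes that signal into cortex, raising it by something like 10%. Since fluid volume falls during recovery, the error may differ between visits and distort the apparent treatment effect.

Register each visit's three fraction maps to its perfusion image. Within every 5×5 in-plane block, regress the difference signal on those fractions, without an intercept:

ΔM = a·(gray fraction) + b·(white fraction) + c·(fluid fraction)

Calculate perfusion from a. Treat c as a nuisance value, because arteries running through the sulci feed into it and prevent it from measuring blood–fluid exchange.

Expect a somewhat smaller benefit with one delay than with several. Better accuracy has not been confirmed in patients, so compare the two analyses in 10% bins of gray fraction, dropping voxels with over 30% white matter. Values should fall along sulci and hardly move in nearly pure gray matter.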